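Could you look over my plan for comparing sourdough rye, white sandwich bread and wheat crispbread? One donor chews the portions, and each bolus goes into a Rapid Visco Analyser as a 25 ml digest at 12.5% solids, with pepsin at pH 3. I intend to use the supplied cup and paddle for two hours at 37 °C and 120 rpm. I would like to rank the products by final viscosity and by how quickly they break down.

Your digestion conditions can stay, but modify the cup. Chewing packs these products into a cohesive wad, which the paddle can carry around a smooth cup without mixing it. Both rankings could then be misleading.

1. Attach three plastic strips measuring 1 × 1 × 50 mm vertically to the inner wall at equal spacing. Leave the paddle whole, so that the wad is worked against these baffles across a gap of roughly 1 mm.
2. Make sure that nothing rubs and that warm acid does not loosen them.
3. Try a crispbread bolus first and inspect the paddle for a clinging lump. Experience with this arrangement is limited, so adjust the speed or strips if needed, then keep both fixed.
4. Run randomised triplicates, saving a raw reading every second.
5. Rank final apparent viscosity from the baseline, treating it as comparative because the calibrated geometry has changed.
6. Note when the spikes end. They probably come from pieces catching at the strips, so an earlier end suggests faster breakdown. Check by neutralising with bicarbonate and wet-sieving that day.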